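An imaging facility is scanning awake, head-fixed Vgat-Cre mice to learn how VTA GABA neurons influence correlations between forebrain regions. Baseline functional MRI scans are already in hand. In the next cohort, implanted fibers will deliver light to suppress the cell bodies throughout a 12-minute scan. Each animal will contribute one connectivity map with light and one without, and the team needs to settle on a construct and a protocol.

A map pools data across the scan, so it reflects the suppression maintained over that whole period. Define remaining activity as R(t) = 100 × light-on firing at time t / light-off firing in the same behavioral state.

Suppose light removes a fraction d of firing for a time τ, after which firing recovers. Over a scan of length T, the average fraction removed is d × τ / T. Even perfect silencing for one minute of twelve removes only about 8% of spikes, and the maps may look alike although the neurons matter.

Brief pulses measure d. Photocurrents from other preparations hint at it. Neither establishes τ, which depends on how cell and circuit respond to prolonged pumping. In these neurons, eArch3.0 can wane within a minute despite its large currents, while eNpHR3.0 can remain effective for 30 minutes. The choice is therefore eNpHR3.0. Because that rests on little evidence, with mixed results across laboratories, measure R(t) yourself.

1. Express Cre-dependent AAV5-eNpHR3.0 bilaterally in the VTA for at least four weeks, using about 0.5 µL per site.

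2. Supply about 10 mW of continuous 532 or 561 nm light through 200 µm, 0.22 NA fibers. Heating can alter MRI signals, so illuminate fluorophore-only controls identically. Validate any lower power afresh.

3. Outside the scanner, use optrodes and one-second pulses with ten-second gaps to select units whose decrease exceeds 95% of shuffled on/off differences.

4. Illuminate for twelve minutes, matching head fixation and noise between conditions because stress changes firing. Estimate R(t) in seconds-long bins through minute one and minute-long bins thereafter.

5. Apply Bonferroni-corrected one-sample tests against 100%, and require similar early and late depth. Rising R(t) signals escape.

The imaging signal offers supporting evidence only in states where it depends on these neurons. If an unlit scan follows illumination, also record after offset for rebound or aftereffects of chloride loading.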